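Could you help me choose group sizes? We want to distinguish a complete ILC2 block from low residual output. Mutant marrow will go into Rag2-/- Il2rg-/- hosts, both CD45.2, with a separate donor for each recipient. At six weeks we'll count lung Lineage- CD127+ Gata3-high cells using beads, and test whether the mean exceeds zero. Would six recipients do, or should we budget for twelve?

Reviewers usually ask about pseudoreplication, but one donor per recipient gives you independent transplants. The weak point is the comparison with zero, which substitutes a strain's description for a measured blank. Replication shrinks random error and leaves a steady offset untouched, so a larger experiment only makes you more confident that the offset is real.

Here the offset would be host cells, which you cannot tell from the mutant's by CD45. If each lung holds a similar handful, twelve mice could give tight error bars and convincing "residual output" from marrow that produces no ILC2s.

Such cells can occur. Rag2-/- Il2rg-/- lungs may retain Lineage- CD127+ cells, some high for Gata3, so that profile alone doesn't identify donor progeny. Experience varies from lab to lab, and there is no general frequency that you could subtract.

Spend your first animals on a pilot of untransplanted hosts and wild-type marrow recipients, conditioned like the test group and stained together. Add ST2 and CD25, both absent from the residual host cells, and make the absolute number of Gata3-high RORγt- ST2+ CD25+ cells your endpoint. Confirm that it is near zero without marrow and substantial with wild-type marrow.

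Then choose group sizes from the pilot's variability and the smallest output you care about. Keep both controls in the main experiment, verify engraftment by B or T cells, and test mutant recipients against the untransplanted group.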